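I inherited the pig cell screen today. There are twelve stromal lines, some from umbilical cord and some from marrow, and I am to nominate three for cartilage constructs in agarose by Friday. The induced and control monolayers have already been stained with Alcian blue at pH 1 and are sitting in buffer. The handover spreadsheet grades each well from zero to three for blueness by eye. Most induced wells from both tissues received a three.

What catches my attention is that the spreadsheet compares different tissues without recording where the colour lies. A three could mean plentiful matrix, or it could mean blue-filled cells that will build hardly anything in agarose. Controls won't tell me which, as induction can cause either.

Luckily, nobody has extracted the dye. I'll get the wells coded, then pair phase contrast with brightfield at 10× and 20×. My new columns will be unstained, intracellular, extracellular and mixed, plus unresolved for clumps without matrix at the edge. I'll credit only blue that reaches outside cell outlines.

To stay on my list, a line must show more of that than its controls across replicates. I'll sort the survivors by induced minus control fraction of matrix-bearing fields, note their tissues, and leave differences within scatter tied.

I can't trust fine rankings, since the basis is sparse, qualitative horse work. I'll book day 28 safranin O, collagen I and II staining and a mineral check, and cast one rejected line too.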